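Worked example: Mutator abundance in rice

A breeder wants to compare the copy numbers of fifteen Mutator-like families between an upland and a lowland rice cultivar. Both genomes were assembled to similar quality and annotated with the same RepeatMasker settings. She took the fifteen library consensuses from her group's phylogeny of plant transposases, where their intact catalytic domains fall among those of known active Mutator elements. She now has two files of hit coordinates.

The ordinary tally is appropriate. Apply one set of score and length cutoffs to both files, resolve overlapping hits, and join fragments that represent a single insertion. Count the insertions in each family, then add the fifteen counts to obtain a total for each cultivar.

Such a tally depends on the library's classifications, because RepeatMasker passes them to the hits without testing them. It fails when a consensus is called Mutator but belongs elsewhere, in which case all its copies swell the total and may even create a false presence. This is a real concern for vertebrate database entries that have no recognisable Mutator transposase. Those families must be compared with trusted catalytic DDE domains before their hits are accepted.

The source of the breeder's library removes that concern. Every consensus already has an intact catalytic domain that groups with established Mutator transposases, and aligning them again would repeat finished work. She can report both totals as copy numbers of these fifteen Mutator-like families, cite the phylogeny for their classification, and proceed with her comparison.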